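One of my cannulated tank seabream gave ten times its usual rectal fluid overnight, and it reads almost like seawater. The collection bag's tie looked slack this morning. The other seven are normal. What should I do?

Seawater almost certainly leaked in past the slack tie. Exclude that night's collection, refit the bag and collect again from that fish. The other seven collections can stand.

Lightly anaesthetise the fish and check that the catheter is still seated and the tissue around the vent is intact. Fit a new bag that you have filled and squeezed to check for pinholes, then empty it and secure it with two separate ligatures. Tying over a short rigid sleeve gives a firm seal without pinching the tubing. Allow about a day for recovery, since handling alters drinking, then empty the bag and start a fresh timed collection over the usual hours.

If you want confirmation for your records, measure magnesium or sulfate in the suspect sample. Full strength seawater has about 53 mM magnesium, 28 mM sulfate and 470 mM sodium. True rectal fluid usually has well over 100 mM magnesium, little sodium and an osmolality close to plasma. Nine parts seawater to one part rectal fluid would give just what you saw. Don't try to calculate the original output from the mixture, because small analytical errors become large at that dilution. Leave out any carbonate pellets from that bag too, as some may have been lost.

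Should the volume stay high with a sound bag, put a little food dye in the water around the joint and vent to see whether it gets in, and reseat the catheter if it does. Only if the seal holds would I suspect the fish itself. In that case, check plasma osmolality against the others, and withdraw the animal if it is clearly raised, the rectum is damaged or it looks unwell.

Record the slack tie as the reason for exclusion, and use the repeat if the timing fits your design. It is worth checking the other seven ties at their next bag change, because knots can loosen after soaking.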